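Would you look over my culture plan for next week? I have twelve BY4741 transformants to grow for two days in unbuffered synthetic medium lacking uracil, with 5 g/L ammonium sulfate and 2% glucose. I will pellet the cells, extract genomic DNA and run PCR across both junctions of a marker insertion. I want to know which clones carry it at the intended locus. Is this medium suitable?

Yes, it is. Expect the cultures to reach about pH 3.5, which matters when you are measuring something that depends on pH or comparing growth at set values. For those experiments, you would use ammonium sulfate and urea at 2.5 g/L each with one-tenth-strength citrate-phosphate. Your cells are only a source of DNA, however, and acidification won't change where the marker has integrated or what the PCR tells you. Grow them in the unbuffered medium you already have, extract as usual, and keep the clones that give both junction products.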